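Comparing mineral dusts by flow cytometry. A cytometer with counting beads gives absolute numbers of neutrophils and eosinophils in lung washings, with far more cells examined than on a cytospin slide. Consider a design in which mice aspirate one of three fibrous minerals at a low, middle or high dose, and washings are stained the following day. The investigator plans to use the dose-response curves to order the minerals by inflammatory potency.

An order read straight from these curves could put the most damaging mineral last. However precise the cytometer, it counts only cells that left the lung. Long fibres can produce congestion, aggregates and thickened interstitium, which may hold cells back. A flattening curve therefore need not mean that inflammation has levelled off.

The remedy is to examine tissue from the same time point. For each mineral and dose, and for vehicle, short-fibre and long-fibre controls, assign additional mice whose lungs will remain unwashed. Instil these lungs with 10% formalin, embed the lobes flat, and stain 4 μm sections of each with haematoxylin and eosin. Grade coded slides for infiltrates, early granulomas and interstitial thickening on a scale fixed beforehand.

Accept an order where grades and counts agree. A mineral with severe lesions and modest counts has probably been underestimated, and is reported as tied or unresolved with both measurements shown. The evidence for such reversals is limited and the trapping explanation is untested, so no correction factor can replace looking at your own sections.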